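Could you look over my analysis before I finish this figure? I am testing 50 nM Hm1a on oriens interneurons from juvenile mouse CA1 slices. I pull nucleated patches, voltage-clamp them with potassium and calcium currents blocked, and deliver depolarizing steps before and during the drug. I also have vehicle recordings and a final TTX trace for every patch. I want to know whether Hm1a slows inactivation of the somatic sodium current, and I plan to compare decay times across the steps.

These traces arise as somatic sodium channels open and then inactivate at a voltage imposed by your amplifier. Their decay reports the property you are asking about, so your planned comparison is right.

Depolarizing steps can mislead when the readout is a spike count during long current injections into an intact neuron. Hm1a may leave that count unchanged while making synaptic input more effective, probably through dendritic amplification. That situation calls for a fixed synaptic stimulus set near 50% spike probability. You are measuring current in voltage-clamped nucleated patches, so neither dendrites nor spike generation stand between the channels and your readout.

Go ahead and subtract the TTX trace from each recording. Fit the decay at matching test voltages, using the same model before and during the drug, and measure late current as a fraction of the peak in a fixed window. Exclude patches with unstable leak or poor voltage control. Finally, compare the within-patch changes with those in vehicle, because gating can drift after excision. Slowing beyond that drift supports your conclusion.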